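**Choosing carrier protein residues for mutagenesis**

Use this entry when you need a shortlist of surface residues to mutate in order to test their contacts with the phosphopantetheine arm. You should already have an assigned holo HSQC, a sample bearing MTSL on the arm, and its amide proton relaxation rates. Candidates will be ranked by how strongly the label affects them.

1. Finish all paramagnetic measurements, because the next step quenches the radical.
2. Give that sample fivefold excess ascorbic acid for two hours at 25 °C. A separate ATSL reference can trap the arm in two states, splitting peaks and hiding your best candidates despite a correct mass.
3. Check pH, full signal recovery and single peaks against holo. Evidence on label behaviour is sparse, so verify each protein.
4. Remeasure and rank by R₂(paramagnetic) − R₂(reduced). Flag residues within about 12 Å of the attachment serine, which can broaden without contact.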